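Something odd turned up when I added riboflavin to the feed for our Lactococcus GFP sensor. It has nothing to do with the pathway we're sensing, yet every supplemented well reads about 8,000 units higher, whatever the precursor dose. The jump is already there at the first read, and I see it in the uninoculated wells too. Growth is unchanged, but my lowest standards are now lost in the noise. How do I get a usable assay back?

You're seeing riboflavin's own fluorescence, which overlaps GFP and explains the immediate jump in uninoculated wells. Subtracting a blank removes the offset but leaves its noise, so you need less riboflavin in the well when you read.

1. Drop the supplement if you can, since growth is unchanged. If it's needed, titrate down to the lowest useful amount.

2. Otherwise, wash before an endpoint read. Pellet at about 4,000 g for 5 to 10 minutes, wash twice in PBS and resuspend in the same. Allow around 30 minutes with air, as oxygen and neutral pH also help GFP from acidified Lactococcus cultures. Normalise to OD measured after washing.

3. For kinetic reads, try narrow bands near 485 nm excitation and 510 nm emission, though expect only partial improvement. Use matched blanks at every time point, because riboflavin bleaches.

Check the fix with your zero and three lowest standards in triplicate, with and without riboflavin. The lowest should exceed the zero by at least three standard deviations of that zero. If it still doesn't, flow cytometry largely avoids medium fluorescence, and a red reporter is the longer term option.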